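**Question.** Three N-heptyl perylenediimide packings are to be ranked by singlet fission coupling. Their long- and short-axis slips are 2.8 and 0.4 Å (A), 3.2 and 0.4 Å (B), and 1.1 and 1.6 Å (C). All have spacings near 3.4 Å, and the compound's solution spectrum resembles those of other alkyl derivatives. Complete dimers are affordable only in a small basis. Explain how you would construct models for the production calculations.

**Model answer.** Something must be cut, and the quantity sought belongs to a pair of molecules. Whether a group is dispensable therefore depends on where it sits relative to the partner. A solution spectrum shows only that the group leaves its own chromophore alone.

In A and B, the slips are likely to bring chain hydrogens close to carbons bearing the neighbour's active orbitals. In C, the chains should lie clear. Cutting every chain at nitrogen would thus treat the packings unequally, and could even exchange A and B, since the error is known to take either sign.

Chains lying over the adjacent core can change the coupling up to roughly twofold without appreciably changing excitation energies, probably because of those close approaches. Hydrogen and methyl caps both lose them. I would examine the complete dimers, then keep the chains of A and B through the contacting atoms, and never shorter than ethyl. Chain orientations, slips and spacings would remain as in the crystals. Hydrogen would serve for an approximate value in C, provided inspection shows no contacts.

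I would use the small basis to compare capped and full heptyl couplings for both A and B, adding carbons if they differ. The validated models would go into production, and I would report as unresolved any pair whose separation does not clearly exceed the remaining truncation error.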